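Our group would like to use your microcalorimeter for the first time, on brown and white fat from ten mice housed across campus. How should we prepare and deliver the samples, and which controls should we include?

Bring fresh tissue in warm medium, and start with a two-mouse pilot to check transport and loading. Confirm channel numbers, vial volume and tissue transfer requirements with us when booking.

1. Dissect at a consistent time of day. Take interscapular brown fat, trimmed of white fat and muscle, and the same white depot from each mouse, removing the lymph node if using inguinal.
2. Transport in labelled tubes of DMEM with glucose, glutamine, 25 mM HEPES and 1% BSA. Use an insulated box at 37 °C, since ice can depress basal heat even after rewarming.
3. Cut, blot and weigh on arrival. Start with 5 to 10 mg of brown fat and about 50 mg of white per vial, in 2 to 3 mm pieces. Aim for triplicates, averaged per mouse.
4. Include three or four medium-only blanks per run, vehicle controls for any treatment, and 1 µM isoproterenol as a positive control. Heat-killed tissue in the pilot checks for nonmetabolic heat. Also compare basal heat in fresh and held pilot tissue, since the isoproterenol response can survive a depressed baseline.
5. Balance groups across runs and dissection order. Brown and inguinal fat can wait up to six hours in warm medium with little loss. Gonadal fat is less predictable, so load it promptly.

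If collection and delivery will take longer, ask your animal unit about moving the mice nearer, allowing a week to acclimatise. Bring spare medium from the same batch, and snap-freeze offcuts for DNA or protein normalisation.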